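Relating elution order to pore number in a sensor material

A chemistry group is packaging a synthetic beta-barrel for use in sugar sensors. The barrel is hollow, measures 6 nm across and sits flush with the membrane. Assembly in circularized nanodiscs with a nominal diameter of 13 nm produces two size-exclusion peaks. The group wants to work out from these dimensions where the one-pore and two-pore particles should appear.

A closed belt encloses at most an area A. With n pores of footprint P, lumen included, each leaflet retains A − nP. At 0.6 nm² per lipid, N = 2(A − nP)/0.6.

The bilayer here spans about 11 nm, so A ≈ 95 nm² and P ≈ 28 nm². Adding the second pore cuts N from about 220 to 130. Two pores also span 12 nm, forcing an oval that holds still less.

More protein can consequently mean a smaller particle, so provisionally place two pores in the later peak. Geometry only suggests this order, and cryo-EM counts from each peak must test it.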